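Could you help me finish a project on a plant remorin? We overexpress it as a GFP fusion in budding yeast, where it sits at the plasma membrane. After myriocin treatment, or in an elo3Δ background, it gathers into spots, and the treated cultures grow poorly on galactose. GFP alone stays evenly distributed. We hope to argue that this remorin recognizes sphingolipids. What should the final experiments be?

Your argument depends on whether an inert protein at the same membrane does the same thing. Yeast with disrupted sphingolipid synthesis can collect even lipid-anchored GFP into spots in most cells, and that normally harmless protein can become toxic. GFP alone escapes because it places little demand on membrane trafficking, so it cannot establish specificity for remorin, α-synuclein or any similar membrane binder.

1. Attach the last nine residues of Ras2 to the extreme C terminus of GFP, with nothing after them, so they can be lipidated. Make a Ste18 version too if you can, since delivery routes may differ.

2. Put remorin, anchored GFP, soluble GFP and a binding-impaired remorin under the same promoter in the same vector.

3. In untreated wild-type cells, verify that anchored GFP lines the plasma membrane and does no harm. Use an anti-GFP blot to check that its level resembles remorin's.

4. Test every construct with both myriocin and the deletion. Titrate upward from a low dose, as 1 µM can already have strong effects, and stay where soluble GFP cells grow well.

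5. Record the fraction of cells with spots after roughly six hours in galactose, and assess growth after roughly three days. Keep the two apart, because cells full of spots may grow almost normally.

6. Divide each construct's perturbed growth by its unperturbed growth, and set remorin's ratio against anchored GFP's.

If the two behave alike, describe a general defect in handling membrane-targeted proteins and drop the spots as evidence of lipid recognition. If remorin responds more strongly, pursue that excess, ideally with a direct binding assay. The proteins attach differently, so resemblance does not prove a common mechanism. Should you publish without anchored GFP, say that any abundant membrane-targeted protein might act this way.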